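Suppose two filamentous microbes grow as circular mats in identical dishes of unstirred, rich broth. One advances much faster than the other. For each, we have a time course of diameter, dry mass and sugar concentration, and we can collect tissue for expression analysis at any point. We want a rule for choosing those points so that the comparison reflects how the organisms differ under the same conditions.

A dish of area A, filled to depth h with free amino acids at concentration C₀, initially holds AhC₀. After net uptake U, and neglecting evaporation, the fraction left is

f = C/C₀ = 1 − U/(AhC₀).

Dry mass would reveal f only if it tracked uptake. Yet mass can keep increasing when f is near zero, possibly through stored reserves. Sugar is a separate pool and cannot supply f either.

Now write expression as E₁(f) and E₂(f). We want their difference at high f. Since species respond differently to depletion, their difference at low f need not resemble it, even when f is equal. Thus f must be both high and matched, and we must measure it.

The procedure follows from these requirements. Because supply depends on h and C₀, fix the depth and batch, and retain uninoculated broth for C₀. To obtain C, filter spent broth, precipitate protein, and measure amino acids and ammonium by analyzer. Glycine-calibrated ninhydrin is an alternative that also counts ammonium.

To schedule harvests, measure f for each species across about 10–80% coverage. For mat diameter d and dish diameter D, coverage is (d/D)². In oomycetes on shallow rye broth, f can approach one half at 20% coverage, where d/D is only 0.45. A ratio of 0.70 gives 49% coverage and is probably too late. Start at 20%, adjust until f is about 0.5 or higher, and pool mats as needed.

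Because U also depends on inoculum vigor, freeze and assay broth from each experimental dish. Sequence only cultures within a preset interval, such as 0.4–0.7, then confirm and report similar concentrations across species. Elevated nitrate reductase expression adds a warning in Phytophthora, though not in Pythium.

That interval is untested, so check an earlier harvest to see whether expression has already shifted. For other organisms, depths or media, recalibrate using whichever nutrient is exhausted first.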